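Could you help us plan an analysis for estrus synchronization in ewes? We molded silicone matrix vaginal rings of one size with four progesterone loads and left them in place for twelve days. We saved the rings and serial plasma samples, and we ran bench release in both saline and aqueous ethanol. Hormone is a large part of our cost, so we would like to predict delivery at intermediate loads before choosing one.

The customary calculation scales delivery by sink release or the square root of load, which overlooks how little fluid surrounds the ring. Progesterone may saturate that fluid despite steady uptake, so you could pay for hormone that boosts ethanol release but never enters the ewe. The evidence is slim and comes from women, so establish any threshold in sheep directly.

1. Plot the saline curves together. Convergence suggests a ceiling but cannot prove one.
2. Measure what remains in the saved rings. This matters most. Matching losses at two loads, well below sink release and far from depletion, support a ceiling.
3. Model each ethanol curve as a burst plus two first-order pools. Without altering the amounts, divide both rates by (1 + γ) to match mean twelve-day loss. Calibrate each load individually, since a common factor cannot flatten delivery.
4. Interpolate γ within your range, and link the slowed release to plasma levels. Predict a withheld middle load, seeking exposure and peak errors within 10%.

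If delivery plateaus at an adequate level, favor the lowest load that sustains it through day twelve.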